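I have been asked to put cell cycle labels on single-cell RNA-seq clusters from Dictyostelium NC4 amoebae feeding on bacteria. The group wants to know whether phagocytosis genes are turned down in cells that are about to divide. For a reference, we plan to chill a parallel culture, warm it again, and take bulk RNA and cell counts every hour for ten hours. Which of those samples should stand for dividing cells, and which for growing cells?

My instinct is to take M/S from the run-up to the first division, since synchrony is best then. But that can match unsynchronized cells poorly. In log-phase, axenic AX3, cytokinesis markers are enriched for genes peaking 5–7 h after release, ahead of the second division at around 8 h. Growth markers match about 3 h, near the first division, as do most ribosomal protein genes. I could end up calling growing cells mitotic.

I have a different strain on different food, and I can't assume the pattern carries over. The AX3 windows give me somewhere to start, and I need to check them.

First, I'll plot known mitotic genes, ribosomal protein genes and our cluster markers hour by hour beside the division counts. This matters most, because it shows when our cells divide and whether the cytokinesis markers rise before both divisions or mainly before the second.

Next, I'll bin genes by peak hour and run a hypergeometric test of each cluster's markers against each bin. I want to see mitosis or cytokinesis annotations in the cluster matching 5–7 h, and translation annotations in the one matching 3 h.

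Then I'll need cells staged by a PCNA reporter and time since division. Expression only lets me infer phase, and the 3 h peak might also reflect recovery from chilling.

If the plot favors the later window and the group wants per-cell scores, I'll try genes significantly higher at 5–7 h than at 3 h, omitting 0–2 h. I don't know how accurate that score is, so it goes into the PCNA check too. It could miss real M/S genes, since genes peaking at 1 h are also enriched for replication and chromosome segregation.

If our markers rise similarly before both divisions, I can use the first run-up too. If they rise mainly before the second, with ribosomal genes peaking near the first, I'll use 5–7 h against 3 h.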